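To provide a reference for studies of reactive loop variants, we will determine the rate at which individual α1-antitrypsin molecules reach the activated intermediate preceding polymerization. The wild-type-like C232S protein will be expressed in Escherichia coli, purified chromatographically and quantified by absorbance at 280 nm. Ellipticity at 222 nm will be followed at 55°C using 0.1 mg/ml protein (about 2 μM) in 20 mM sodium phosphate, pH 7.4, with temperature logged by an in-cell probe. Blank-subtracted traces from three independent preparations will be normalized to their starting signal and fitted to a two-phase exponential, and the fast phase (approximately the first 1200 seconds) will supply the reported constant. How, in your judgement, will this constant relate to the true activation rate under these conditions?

Ellipticity at 222 nm reports backbone conformation, chiefly helix content, averaged over all the protein in the beam. It does not respond directly to molecular size. A monomer that loosens into the activated intermediate can therefore change the signal on its own, whereas association registers only through further structural change or optical artefacts.

The main concern is that polymers also form at 55°C and might generate the early signal. If activation were spectroscopically silent, the trace would follow polymer accumulation, possibly with a lag, and would slow on dilution wherever association was limiting. For this to explain the fast phase, much of the protein would have to associate within its first few minutes and account for most of the change in helix signal. A phase largely complete by 1200 seconds implies a rate of roughly 0.002 to 0.003 per second, so association at 2 μM would need a rate constant of roughly 1000 per molar per second to keep pace. Wild-type-like antitrypsin at this dilution generally polymerizes more slowly, over tens of minutes to hours, after an initial conformational change. Most of the polymer contribution should consequently fall in the second exponential. Scattering or precipitation is also unlikely to matter early in such dilute protein and low salt.

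Thermal equilibration could distort the start of the trace, but a cuvette typically warms in roughly a minute or two, compared with a reaction half-time of about five minutes. The in-cell probe identifies any points to exclude. Normalizing to the starting signal changes amplitudes without changing rates.

The fast-phase constant should be a reasonable estimate of the unimolecular activation rate under these conditions, probably a few times 10⁻³ per second, and a suitable reference for the loop variants. It should be essentially independent of protein concentration, with association affecting mainly the slow phase.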